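Lineage recordings are meant to tell us, from inherited DNA edits, how fast cells multiplied. Freeze a roughly clustered family tree, fit only its dates, and growth can come out far too high, possibly because misplaced cells force the divisions to crowd early.

Now take plastic absorbing a pollutant, first in a burst and then slowly. Force one exponential through zero, and its rate swells to cover the burst. In both cases, the number we estimate pays for something we refused to let move.

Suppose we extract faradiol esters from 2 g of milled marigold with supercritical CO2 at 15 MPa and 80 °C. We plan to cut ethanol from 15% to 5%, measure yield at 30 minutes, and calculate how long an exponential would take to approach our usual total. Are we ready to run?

Not yet. Our usual total is frozen, like that tree and that intercept, so any error in it lands on the rate. If it is too high, a nearly finished extraction looks merely slow, and we promise product that never arrives.

Weaker conditions can lower the plateau itself, perhaps because the plant holds some solute back. They can also keep extracting and nearly catch up. Laboratories report both, so we must check. Collect timed fractions for at least 60 minutes under both conditions, plot cumulative yield per gram against solvent per gram, and fit separate plateaus and rates. If the 5% curve has flattened by 30 minutes, expect doubling to add about a tenth. Otherwise, take the gain from its own late fractions.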